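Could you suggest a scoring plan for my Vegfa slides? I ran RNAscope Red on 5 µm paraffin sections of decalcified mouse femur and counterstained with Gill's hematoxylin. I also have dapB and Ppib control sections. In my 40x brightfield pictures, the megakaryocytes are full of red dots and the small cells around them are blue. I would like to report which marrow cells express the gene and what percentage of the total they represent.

Rephotograph those same fields through a TRITC/Cy3 filter before you score any cell as negative. The red deposit fluoresces, so your slides are ready as they are. Megakaryocytes stand out in brightfield because they are big and heavily labeled, but the packed, dark nuclei around them can conceal dots, and your percentage would probably come out too low.

Overlay each pair, drawing cell outlines from brightfield and counting dots from fluorescence. Take your cutoff from dapB imaged at identical settings. Record "not detected" only for cells below that cutoff, provided Ppib confirms preserved RNA.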